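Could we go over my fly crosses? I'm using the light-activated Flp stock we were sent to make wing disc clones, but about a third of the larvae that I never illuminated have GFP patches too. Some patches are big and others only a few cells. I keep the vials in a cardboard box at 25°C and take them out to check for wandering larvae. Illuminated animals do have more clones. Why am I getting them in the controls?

My best bet is background Flp activity, either from leak in the dark or from light reaching the vials. Light-activated recombinases are rarely completely off, and one brief event marks a lineage permanently. The mixed sizes suggest recombination throughout development, with big patches arising early and small ones late. Your checks could contribute, but light at the wandering stage is too late to produce big clones, so those need earlier exposure or true leak. The extra clones after illumination suggest that the switch itself works.

To separate these, split one cross three ways. Keep one set foil-wrapped from egg laying and opened only under dim red light, handle one as usual, and illuminate the third. Keep the parents dark too. Alongside, examine larvae carrying the reporter without Flp. Score clones per disc in about 20 to 30 discs each.

If the wrapped set is clean, stray light is the cause. Use a properly light-tight box and red light for handling, including at the dissecting scope, and use timed four to six hour egg collections so you needn't keep checking.

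If it still has clones, you have dark leak. Reduce Flp expression by using a single copy or, if it is Gal4-driven, a weaker driver or rearing at 18°C, which roughly doubles development time. Temperature-sensitive Gal80 can also hold it off until shortly before illumination.

If GFP appears without Flp, check the reporter stock for a stray hs-Flp, which can leak at 25°C. In the crosses themselves, keep Flp and reporter in separate stocks until the last generation. Germline excision would generally label the whole expression domain, though, so it doesn't explain your patches.

If some background persists, you can still work with it when induced clones greatly outnumber it. Illuminate at a fixed age, dissect 48 hours later and compare clone numbers and sizes with dark siblings. If every clone needs a known birth time, try a less sensitive reporter or another Flp insertion.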